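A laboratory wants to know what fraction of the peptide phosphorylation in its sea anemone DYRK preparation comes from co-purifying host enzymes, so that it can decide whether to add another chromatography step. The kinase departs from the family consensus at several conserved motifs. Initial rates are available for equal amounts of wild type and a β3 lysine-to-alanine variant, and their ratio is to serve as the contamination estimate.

Assay lysine, activation-loop and catalytic-aspartate mutants beside a mock purification, and use a well-behaved one near mock level as the reference.

Each rate sums background B and kinase activity. Wild type gives W = B + A, and a mutant retaining fraction f gives M = B + fA. Thus M/W equals the contamination fraction B/W only when f = 0. In divergent DYRKs, lysine mutants can reach f ≈ 0.5, making pure enzyme look half contaminated. How commonly is unknown, so measure f = (M − mock)/(W − mock). Dominant negativity cannot supply f, since half-active mutants may interfere strongly and inactive ones not at all.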